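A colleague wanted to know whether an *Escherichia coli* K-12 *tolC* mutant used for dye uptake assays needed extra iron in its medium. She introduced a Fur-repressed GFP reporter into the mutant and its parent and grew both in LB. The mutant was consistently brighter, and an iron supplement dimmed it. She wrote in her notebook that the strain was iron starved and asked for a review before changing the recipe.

Measure several Fur targets from separate operons before accepting that conclusion. Transcripts of *fepA*, *fhuF* and *cirA* would serve. Harvest both strains at the same density and divide mutant expression by parental expression for each gene. Iron shortage should raise them together, whereas an isolated increase suggests another regulator.

The concern is that losing TolC both blocks enterobactin export and stresses the envelope. In efflux-deficient *Vibrio cholerae*, the Cpx stress response raises the Fur target *hutA* while other targets stay level. Whether your promoter behaves similarly needs checking, since that explanation may not transfer to *E. coli*. Look up its other regulators, measure *cpxP*, and repeat the comparison with *cpxR* deleted from each strain.

The dimming does not settle the matter. Iron represses siderophore synthesis, so it could remove the source of stress even in well-fed cells.

If several targets stay high without CpxR, your interpretation is supported. If a lone increase vanishes, attribute it to Cpx. For now, the notebook should say that reporter expression increased and iron status is undetermined.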